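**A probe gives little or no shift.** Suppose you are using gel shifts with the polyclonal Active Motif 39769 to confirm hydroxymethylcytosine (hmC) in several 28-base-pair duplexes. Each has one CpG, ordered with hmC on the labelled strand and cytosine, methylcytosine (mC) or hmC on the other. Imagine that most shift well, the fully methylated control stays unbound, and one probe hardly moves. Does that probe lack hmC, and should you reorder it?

**Likely cause.** Look up the unlabelled strand of that probe. On short duplexes, this antibody binds hmC/mC and hmC/hmC but barely binds hmC/C, even at a 1:100 dilution. A correctly made hmC/C probe is therefore expected to give almost no shift, and a replacement would behave the same way.

**Why the control does not help.** An unbound mC/mC duplex shows that the antibody does not confuse mC with hmC. It cannot show that every hmC is detected.

**Remedy.** Measure hmC after fully denaturing the DNA, so that no partner strand is attached when the antibody arrives. A dot blot is convenient.

1. Take equal amounts of the suspect probe, a probe that shifts well and the mC/mC control. Include a trusted hmC oligonucleotide as a positive standard.
2. Heat each in 0.4 M NaOH and 10 mM EDTA at 95°C for 10 minutes, then chill on ice. Complete separation is the essential step, since any surviving hmC/C duplex will still be undercounted.
3. Make twofold dilutions in the same alkali and spot them onto positively charged nylon. Do not return the strands to gel shift buffer overnight, where they can reanneal.
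4. Rinse the membrane in 2× SSC, fix the DNA and block.
5. Add the antibody, wash, and detect with a signal distinct from the probe's own label.
6. Compare unsaturated spots, allowing for the two hmC bases in each hmC/hmC duplex. Apply no correction for the former partner, which the blot cannot identify.

**Decision.** If the trusted standard gives no signal, fix the antibody or blot before judging any probe. If the standard works and the suspect stays at the mC/mC background despite equal loading, reorder it. If the suspect now gives a clear signal, it contains hmC, and you should keep it.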